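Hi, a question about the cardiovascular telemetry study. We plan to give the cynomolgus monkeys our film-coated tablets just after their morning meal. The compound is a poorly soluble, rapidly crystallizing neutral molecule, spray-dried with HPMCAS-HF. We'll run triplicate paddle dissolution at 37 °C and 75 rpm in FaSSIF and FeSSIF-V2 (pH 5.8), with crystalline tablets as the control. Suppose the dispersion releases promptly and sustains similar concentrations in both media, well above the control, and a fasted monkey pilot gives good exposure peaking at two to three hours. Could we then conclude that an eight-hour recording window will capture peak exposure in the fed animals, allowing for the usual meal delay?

Let's take the favourable results as given. We might have worried that the HF grade, which normally dissolves near pH 6.8, would release poorly at 5.8, but prompt release in FeSSIF-V2 answers that. The crystalline control shows a real formulation advantage, and the fasted pilot shows that it survives in a monkey. An ordinary film coat should add only minutes.

However, both media represent the intestine, and our tablet first lands in a full stomach. There it may remain for hours, warm and wet, while the meal raises the pH and acid secretion brings it down again. If drug is released during the high-pH period, reacidification makes HPMCAS insoluble, weakening the protection that keeps a rapid crystallizer supersaturated. If drug stays in the particles, absorbed water increases its mobility and it may crystallize there instead. Being neutral spares it a pH-dependent solubility change, but does not protect it from either route.

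So what reaches the intestine could be partly crystalline, whereas our paddle test starts with a fresh, dry tablet. The fasted pilot cannot exclude this because its gastric residence is much shorter. Dietary fat might keep the drug dissolved, but we have no measurement of that either.

Now we can consider the clock. Adding a guessed meal delay of two or three hours puts the peak at four to six, apparently within the window. That addition assumes the same material arrives, only later. Slowly dissolving crystals, emptied gradually with food, could give a lower, broader and later peak, and a tablet that stays intact could be retained longer still.

We therefore cannot conclude that eight hours is enough. It may be, but we run a real risk of missing peak exposure and reading that as cardiovascular safety. We should run a small fed pharmacokinetic pilot with the actual tablet and meal, sampling through 24 hours, and set the recording window from it.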